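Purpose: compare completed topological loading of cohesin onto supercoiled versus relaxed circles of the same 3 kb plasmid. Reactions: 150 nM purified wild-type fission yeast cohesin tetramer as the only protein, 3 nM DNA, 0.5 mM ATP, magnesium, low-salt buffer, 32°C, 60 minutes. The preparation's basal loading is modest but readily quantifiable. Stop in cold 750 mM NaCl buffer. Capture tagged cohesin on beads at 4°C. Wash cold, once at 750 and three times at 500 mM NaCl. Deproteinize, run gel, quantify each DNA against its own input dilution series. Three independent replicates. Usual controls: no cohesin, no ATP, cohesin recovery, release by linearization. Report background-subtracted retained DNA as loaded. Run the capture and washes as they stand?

The assay treats survival in high salt as evidence of topological loading. That works when salt removes DNA held by surface contacts while closed rings keep their circles, so the question is whether anything here could survive the washes without having completed entry.

The strongest candidate would be a gripping intermediate, with DNA clamped against ATP-engaged heads. If cold preserved it and supercoiling favoured it, it could inflate one side of the comparison. However, that clamp depends on the Mis4 loader and accumulates when hydrolysis is blocked. These reactions contain only wild-type tetramer, with hydrolysable ATP at 32°C, so an essential part of the clamp is absent. There is little case for warmer or harsher washes, which could cost some of a modest signal.

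Supercoiled DNA might also bind cohesin more tightly at crossovers or underwound patches. Linearization alone would not exclude this, since cutting removes supercoiling as well as circularity. But such contacts are largely electrostatic and face 750 mM NaCl twice, followed by three washes at 500 mM. Residual ATP-independent binding and sticking to beads are measured for each substrate by the no-ATP and no-cohesin controls.

Unequal loss of loaded DNA is also unlikely. Neither form has an end to slide off, both are the same small plasmid, and cohesin recovery checks capture. Cold and high salt should suppress further loading during handling. The two forms can stain differently, but each is read against its own input series.

Finally, omitting the loader could have left too little signal, but basal loading is stated to be readily quantifiable. Its modest extent also makes it unlikely that substrate exhaustion would hide a difference at 60 minutes.

The conditions that make salt-resistant retention a fair measure of completed loading hold for both substrates. Run the capture and washes as they stand, and report background-subtracted retained DNA as loaded.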